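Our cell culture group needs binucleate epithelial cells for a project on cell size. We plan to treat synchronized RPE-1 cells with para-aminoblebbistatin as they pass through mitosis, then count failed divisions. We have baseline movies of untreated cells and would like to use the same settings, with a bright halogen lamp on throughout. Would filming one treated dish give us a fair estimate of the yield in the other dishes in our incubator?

It might underestimate the yield, so count cells from dishes that stayed dark. In sea urchin embryos, 5–7 minutes of intense white fiber-optic light can overcome this inhibitor without its removal, photostable though it is said to be. Those cells quickly furrow and can complete division. Your filmed cells might likewise divide while those in the incubator fail to.

Whether this happens in RPE-1 cells is an open question. The evidence is qualitative, from one urchin species, and does not separate drug inactivation from possible heating effects.

Establish an effective dose in darkness first, using solvent-treated cells to follow mitotic timing. Then prepare matched treated dishes. Leave one unlit, film one with your usual settings, and give others a range of bright exposures, including 5–7 minutes, as cells reach anaphase. Keep medium volume and measured temperature equal. Fix them together under dim light and compare binucleate fractions, also noting furrows and completed divisions separately in the movie.

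If illumination lowers the yield, monitor only spare dishes, briefly and dimly. Keep the production dishes covered in the meantime.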